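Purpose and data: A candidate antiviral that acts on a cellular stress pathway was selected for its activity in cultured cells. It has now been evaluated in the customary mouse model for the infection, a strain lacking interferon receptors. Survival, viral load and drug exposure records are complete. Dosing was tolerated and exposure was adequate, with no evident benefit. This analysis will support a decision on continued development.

Decision procedure: The mouse outcome alone will not trigger termination, because even a stress pathway drug may require interferon signaling. We will first test nontoxic concentrations against vehicle in primary macrophages from the model strain and wild-type mice under identical conditions, verifying adequate viral replication in both. Inhibition will be calculated within genotype as log10(vehicle titer / treated titer), followed by a genotype-by-treatment interaction test. Inhibition confined to wild-type cells will classify the candidate as unresolved, warranting further testing without advancement. Inhibition in both will strengthen the case for stopping.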